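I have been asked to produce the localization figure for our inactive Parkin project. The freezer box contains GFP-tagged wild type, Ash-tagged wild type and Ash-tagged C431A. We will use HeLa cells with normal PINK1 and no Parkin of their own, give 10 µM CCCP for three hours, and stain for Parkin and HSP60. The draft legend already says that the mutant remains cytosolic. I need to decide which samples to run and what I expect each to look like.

Before trusting that legend, I need to consider what the tags do. Ash oligomerizes, so I actually expect Ash-C431A to appear on depolarized mitochondria. The legend assumes that Parkin must deposit ubiquitin to generate enough phosphorylated docking sites. That holds with GFP or HA, but an oligomer can probably bring several molecules to each scarce site. Switching to GST would not help, since even a dimer is enough.

The missing construct is GFP-C431A, and I will clone it first. Wild type should translocate with either tag, so only the two mutant fusions can expose the tag's contribution. I will also make Ash-C431A/A320R, which should stay off mitochondria if phospho-ubiquitin binding is responsible.

All five constructs get CCCP and vehicle, and I will score over 100 cells per condition in each of three experiments. A Phos-tag gel can check phosphorylation of the Ash fusion.

My claim about catalysis will rest on the GFP pair. This is overexpression in one line, so I will not read Ash-driven recruitment as normal kinetics or restored mitophagy.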